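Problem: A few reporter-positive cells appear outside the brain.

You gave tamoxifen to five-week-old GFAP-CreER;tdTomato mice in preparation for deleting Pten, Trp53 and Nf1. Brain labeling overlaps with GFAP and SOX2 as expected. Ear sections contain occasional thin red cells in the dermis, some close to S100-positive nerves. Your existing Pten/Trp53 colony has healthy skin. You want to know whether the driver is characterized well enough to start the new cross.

Cause: Scattered labeling arises wherever CreER was active during induction, including cells outside the promoter's known range. Some dermal cells may be Schwann cells, but GFAP-CreER can also recombine in a small fraction of skin endothelium, which glial markers cannot identify. These cells can leave the skin free of vascular lesions after Pten/Trp53 loss, yet produce angiosarcoma in almost every mouse when Ptpn12 is also lost. Your existing colony therefore cannot clear a new combination.

Remedy: Co-stain for CD31 in every tissue, starting with head, extremity and perianal skin, alongside uninduced controls. Locate vessels first, then check their lining for tdTomato. Confirm candidates with confocal stacks and nuclear ERG. Report labeled cells as a fraction of endothelial cells at each site. Zero among N cells gives a 95% upper bound near 3/N, so score about 3,000 across several mice to exclude 0.1%.

Limits: The evidence covers one line, mainly on FVB, and does not predict what Nf1 loss will do. If your endothelium is labeled, watch the cohort for dark skin lesions.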